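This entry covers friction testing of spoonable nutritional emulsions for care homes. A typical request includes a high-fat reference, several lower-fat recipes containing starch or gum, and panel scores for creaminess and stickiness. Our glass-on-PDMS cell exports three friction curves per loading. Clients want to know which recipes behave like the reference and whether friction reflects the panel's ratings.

1. Run every loading at 37 °C and 1 N, resting it five minutes before each rising sweep. Shear and warmth alter these products, so their histories must match.

2. **Retain sweep 1.** It represents the nearly intact product. Thickened recipes can shed friction faster than the reference, so deleting it as running-in may pass a poor substitute.

3. **Combine only equally numbered sweeps from fresh loadings.** At each speed, report their mean and standard deviation, using independent batches. Consecutive sweeps are stages of breakdown, and merging them weakens real contrasts.

4. Graph each sweep separately against log speed. Keep the slowest speeds, where recipes may separate most.

5. Report (μ₁ − μ₃)/μ₁ at the friction peak per loading, because the amount of change also distinguishes products.

6. Clean and reuse one pin set within each batch. High friction that returns on reloading excludes permanent wear as the explanation.

7. Correlate panel scores with friction by speed and sweep, since no sweep is known to represent the mouth best. Confirm promising correlations on new products, because screening many produces chance successes.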